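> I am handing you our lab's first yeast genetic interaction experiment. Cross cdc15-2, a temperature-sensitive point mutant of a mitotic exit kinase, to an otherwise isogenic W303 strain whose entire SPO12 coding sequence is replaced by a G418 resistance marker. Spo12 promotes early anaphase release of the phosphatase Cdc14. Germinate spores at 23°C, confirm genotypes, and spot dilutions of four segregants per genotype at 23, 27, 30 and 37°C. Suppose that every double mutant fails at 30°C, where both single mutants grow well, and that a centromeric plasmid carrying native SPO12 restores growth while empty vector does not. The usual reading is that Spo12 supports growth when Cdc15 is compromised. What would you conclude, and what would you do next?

Your readout is whether a spot grows at 30°C, so I would ask what could stop a double mutant growing there other than the loss of Spo12 function in a cell with weakened Cdc15.

A stray mutation from either parent could do it, but the strains are otherwise isogenic and all four double segregants behave alike. A tightly linked mutation could survive that test, as could an effect of the resistance cassette on a neighbouring gene. Neither would be expected to disappear when you supply SPO12 on a plasmid, yet growth returns. The empty vector shows that the plasmid backbone and selection conditions are not responsible.

Could the rescue be a bypass caused by extra Spo12? I know that overexpressed SPO12 can suppress mitotic exit mutants, including cdc15, so this deserves a thought. However, you are using the native gene on a low-copy vector, and you only need it to restore the growth that cdc15-2 already shows with its chromosomal copy. Ordinary complementation explains that well.

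Poor germination does not account for the result, because you recovered the strains at 23°C and tested them afterwards. Nor is 30°C simply too warm for the kinase allele, since that single mutant grows well in the same comparison. Two mildly sick strains can produce a sicker double, but going from good growth in both to failure is a strong interaction.

I would therefore accept the usual reading with high confidence. Spo12 is needed for growth at 30°C when Cdc15 is compromised. This fits its known role in early Cdc14 release, which should matter more when the later exit pathway is weak. The spots establish the genetic requirement, while the Cdc14 explanation comes from existing knowledge of the proteins.

Your experiment needs no additional controls. Run it as designed and, given these results, write it up as a temperature-dependent synthetic lethal interaction complemented by SPO12, showing the temperature series beside the plasmid rescue.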